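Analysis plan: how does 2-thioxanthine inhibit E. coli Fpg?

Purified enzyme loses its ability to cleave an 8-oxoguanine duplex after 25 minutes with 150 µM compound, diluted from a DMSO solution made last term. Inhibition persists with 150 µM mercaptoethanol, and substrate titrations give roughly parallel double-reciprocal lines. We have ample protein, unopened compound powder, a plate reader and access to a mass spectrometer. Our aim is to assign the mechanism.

Such data can arise when some thione turns into its disulfide during storage and then oxidises the enzyme's zinc-bound cysteines. The damage accumulates despite equimolar thiol and can mimic uncompetitive inhibition, so these plots cannot settle the mechanism.

We will first compare the old solution with fresh, DMSO-free reduced compound by LC-MS and activity assay.

The primary outcome will be the zinc release rate. We will monitor 5 µM enzyme with 100 µM PAR indicator at 500 nm for 60 minutes without EDTA, testing 150 µM compound and higher doses. Controls will be solvent, xanthine, enzyme-free wells and a known zinc ejector. Zinc standards will be read with and without compound. Fits to A(1 − exp(−kt)) will be compared across no reductant, equimolar mercaptoethanol and fivefold excess TCEP.

We will assign oxidation if roughly one zinc leaves per enzyme, activity falls in step, and non-reducing mass spectra show disulfides. TCEP protection alone will not suffice. Assigning non-covalent binding will require retained zinc, unchanged protein mass and recovery on dilution.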